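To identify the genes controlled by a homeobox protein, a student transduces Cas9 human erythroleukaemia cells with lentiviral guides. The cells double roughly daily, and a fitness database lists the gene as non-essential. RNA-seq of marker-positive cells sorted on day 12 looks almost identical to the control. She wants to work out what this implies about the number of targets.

Sorted cells remain mixed. Nulls, at fraction f, express a target at relative level r, and the rest at 1, giving approximately 1 − f + fr overall. This approaches 1 if competition reduces f or compensation restores r, however many targets exist. Hence a substantial day 3–5 response can vanish by about day 7, whatever the database says, and day 12 is inconclusive. She should repeat with matched controls on day 4 (day 2 for essential genes). Labs' results conflict, so she should verify the timing by comparing days 3, 5 and 7.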